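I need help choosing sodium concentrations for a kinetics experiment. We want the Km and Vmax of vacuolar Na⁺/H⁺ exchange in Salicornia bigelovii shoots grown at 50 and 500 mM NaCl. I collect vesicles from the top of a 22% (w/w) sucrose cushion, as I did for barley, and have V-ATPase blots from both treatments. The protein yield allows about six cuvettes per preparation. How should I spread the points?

Find out where your tonoplast bands before spending vesicles on kinetics. In these shoots it is estimated to lie at 26–31% sucrose, or 1.11–1.13 g/mL, so most probably passes through your cushion. Your constants could describe an unrepresentative minority.

For each treatment, run microsomes on a continuous 20–45% gradient (100,000 × g, about 14 hours, 4°C), keeping EDTA and magnesium constant. Measure sucrose in twelve fractions with a refractometer. Probe them for V-ATPase alongside plasma membrane, thylakoid, endoplasmic reticulum and mitochondrial markers. Set two steps just either side of your measured tonoplast peak and harvest between them. Compare recovery and contamination across treatments, because foreign protein lowers Vmax per milligram.

Pumping has not been tested in these denser fractions, so first demonstrate bafilomycin-sensitive fluorescence quenching that ammonium reverses. Keep carbonate and urea out of the preparation. Then run a broad sodium pilot and space your final concentrations on both sides of the apparent Km, including a sodium-free control.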